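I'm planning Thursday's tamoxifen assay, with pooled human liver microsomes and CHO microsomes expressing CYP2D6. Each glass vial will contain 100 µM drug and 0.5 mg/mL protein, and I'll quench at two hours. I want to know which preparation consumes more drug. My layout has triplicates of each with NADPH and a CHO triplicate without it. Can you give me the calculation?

First add a liver triplicate without NADPH. Liver microsomes lose roughly half this dose with no cofactor present, and CHO microsomes lose much less, glass vials notwithstanding. Your layout could show substantial liver turnover even with dead enzymes. Pairing each preparation with its own control is a practiced approach, if not one formally compared with sharing. Within each pair, subtract the drug left with NADPH from that left without it, and express the difference as a percentage of the dose. Make no liver estimate from the CHO vials, however preliminary, and run all four triplicates on Thursday.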